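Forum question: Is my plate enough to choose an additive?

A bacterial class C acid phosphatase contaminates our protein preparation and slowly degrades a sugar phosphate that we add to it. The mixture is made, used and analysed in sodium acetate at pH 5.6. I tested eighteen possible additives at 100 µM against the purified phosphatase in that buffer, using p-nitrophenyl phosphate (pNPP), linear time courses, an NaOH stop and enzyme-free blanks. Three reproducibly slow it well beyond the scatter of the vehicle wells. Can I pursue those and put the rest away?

Best answer: Yes, go ahead with your three.

An acidic screen can mislead when the inhibitor is wanted for use at another pH, or when you want to find inhibitors under any condition. A ligand can look inactive, or even stimulate, near the acidic optimum and still inhibit at pH 8. Evidence for outright reversal is thin, but in those projects it is worth testing at both values before rejecting anything.

Your mixture stays at pH 5.6 from preparation to analysis, and that is where you measured. A compound that worked only at pH 8 would do nothing to protect it, so an alkaline plate would not change your choice.

Rank the hits by dividing each blank-corrected rate by the vehicle rate, and run a dose series on each in your acetate buffer. Then add the best one to the real mixture and follow the sugar phosphate with and without it. This check matters because pNPP is an artificial substrate, and the dose needed can change with the substrate and its concentration. Record the other fifteen as not inhibitory at 100 µM and pH 5.6.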